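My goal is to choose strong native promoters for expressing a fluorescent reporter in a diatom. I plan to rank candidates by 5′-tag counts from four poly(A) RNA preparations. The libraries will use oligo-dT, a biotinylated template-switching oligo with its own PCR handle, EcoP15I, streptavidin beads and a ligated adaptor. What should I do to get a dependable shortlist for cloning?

Your ranking depends on usable tags, so buy the oligo-dT primer with 5′ biotin-TEG, and use the same group on the switching oligo. Left unmodified, the primer can produce artifacts that carry its sequence and take up sequencing capacity. Adding biotin does bring tail-end fragments onto the beads, but exponential amplification requires the switching handle, which they lack. Evidence for this fix is limited, so search a small, unfiltered run for the primer in both directions. Then rank start sites by tags per million mapped tags and verify your favorites by qRT-PCR.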